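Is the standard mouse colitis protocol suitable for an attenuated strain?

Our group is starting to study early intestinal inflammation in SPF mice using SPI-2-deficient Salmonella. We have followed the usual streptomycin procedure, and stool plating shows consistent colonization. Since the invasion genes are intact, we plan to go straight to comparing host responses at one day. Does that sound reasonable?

Best answer: Neither good colonization nor intact SPI-1 proves you have colitis. Depending on their microbiota, streptomycin-treated mice may be scarcely inflamed by these mutants at one day.

If your strain is already ampicillin-resistant, switch every group to one 20 mg oral gavage of ampicillin, 24 hours ahead of infection. Inflammation is more consistent, and fecal lipocalin-2 may be some 100-fold greater. How well this generalizes is uncertain, so first verify locally that lipocalin-2 goes from negligible to well over 200 ng/g and that cecal histology agrees.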